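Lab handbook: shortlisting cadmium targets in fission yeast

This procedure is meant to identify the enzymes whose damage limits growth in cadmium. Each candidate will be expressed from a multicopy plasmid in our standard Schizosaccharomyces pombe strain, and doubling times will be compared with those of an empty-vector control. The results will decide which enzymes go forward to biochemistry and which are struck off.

Striking off every enzyme that fails to protect could discard a real target. In budding yeast, extra ferredoxin protects Hap1-defective BY4741 from copper but not detectably W303, although weakening ferredoxin sensitizes W303.

1. Compare candidate and vector in two backgrounds at moderately inhibitory doses, since cadmium rescue might also depend on the host.
2. Keep antioxidant defenses intact, because their loss can erase or reverse ferredoxin's protection.
3. Test a partial loss-of-function allele at a barely inhibitory dose, since sensitization can expose what overexpression misses.

Leave each negative on the shortlist until both tests are finished.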